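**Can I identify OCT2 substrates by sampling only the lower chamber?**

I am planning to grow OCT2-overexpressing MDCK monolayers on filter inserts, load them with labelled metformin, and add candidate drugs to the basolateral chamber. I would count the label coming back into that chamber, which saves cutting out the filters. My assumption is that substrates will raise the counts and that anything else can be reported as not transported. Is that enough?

**Best answer:** It isn't enough for the negative calls. Your design is a counterflow assay, so it depends on substrates speeding release, and a substrate can do the reverse. In HEK293 cells overexpressing OCT1, sumatriptan approximately doubles the dobutamine retained, most likely by inhibiting its export through the transporter. You have another transporter, probe and format, so treat this as something to check. A drug acting that way would lower your chamber counts and be rejected.

I would cut out the filters and measure efflux fully.

1. As a starting point, load with 1 µM probe for 60 minutes and wash both sides twice with 37 °C buffer.
2. Add basolateral buffer with or without 10 µM candidate.
3. Harvest separate inserts at time zero, before one minute, and at 2, 5 and 10 minutes. The first two samples tell you whether loading was equal and whether much label escaped early.
4. Divide the label remaining in treated monolayers by that in buffer controls. A ratio above one indicates retention and should be reported.
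5. Prepare empty-vector monolayers, adjusting the loading so that both lines start with similar amounts. Count the cells and both chambers at 0 and 2 minutes, with and without candidate.

Faster release that depends on OCT2 supports the ordinary trans-stimulation reading. Slower release in the OCT2 line alone means that the effect needs the transporter, though possibly only to bring the drug inside. Slower release in both lines points to some other route.

The most important addition is a follow-up for drugs that fail to speed release. Direct uptake is the first one to try. Apply the drug basolaterally to both lines, wash, and measure the drug itself in the cells. Clearly greater accumulation with OCT2 supports transport, whatever the metformin did.

Until that is done, report those drugs as "unresolved by counterflow".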